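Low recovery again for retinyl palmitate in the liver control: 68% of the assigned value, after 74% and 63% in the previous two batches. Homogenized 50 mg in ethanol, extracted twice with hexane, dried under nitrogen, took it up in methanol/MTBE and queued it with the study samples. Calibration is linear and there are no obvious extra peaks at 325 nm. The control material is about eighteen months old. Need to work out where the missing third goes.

My best bet is incomplete extraction, since ethanol clumps liver protein around the lipid, and hexane separates poorly from ethanol without added water. Next time I'll homogenize the 50 mg in 0.5 mL saline, add 1 mL ethanol with 0.1% BHT, then another 0.5 mL water, and extract three times with 3 mL hexane under dim light. First, though, I should check the certificate. If the assigned value is total vitamin A after saponification, palmitate alone should fall short, because other esters and free retinol make up the rest.

The next suspect is loss at the dry-down, as retinyl palmitate can stay in the oily film when the solvent is mostly methanol. I'll stop just at dryness, below 35 °C, and dissolve in MTBE before adding methanol. Calibration could also be linear but biased, so I'll check the stock in ethanol at 325 nm, using a molar absorptivity of about 49,000. Last comes the control's age. Eighteen months should be fine at −80 °C, but less so at −20 °C or with repeated thawing, and degradation products needn't show at 325 nm.

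One small batch should separate these. I'll run the control in duplicate unspiked, spiked before homogenizing, and spiked into the pooled hexane, adding roughly the native amount. If both spikes come back low, the loss is in drying or redissolving. If only the early one is low, it's in extraction. I'll also re-extract the unspiked residue, because a spike can recover well while native ester stays trapped. Good spikes, an empty residue and a correct stock would point to the control, which I'd confirm with a fresh lot. If extraction stays poor, I can saponify and measure total retinol, provided the study doesn't need individual esters.

From now on I'll add retinyl acetate at homogenization to track handling losses. The study results from all three batches stay on hold, since 63 to 74% is too variable for a single correction factor.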